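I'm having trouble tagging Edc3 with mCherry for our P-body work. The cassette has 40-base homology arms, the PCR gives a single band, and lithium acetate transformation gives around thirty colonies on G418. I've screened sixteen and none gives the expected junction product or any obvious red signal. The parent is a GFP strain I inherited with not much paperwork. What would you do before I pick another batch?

I'd check whether your cassette is replacing the marker on the existing GFP tag. Many GFP strains carry HIS3MX6, which shares its TEF promoter and terminator with kanMX. Those hundreds of matching bases easily outcompete 40-base arms, giving G418 resistance without tagging Edc3.

Patch the parent and your sixteen colonies on medium lacking histidine and on fresh G418, and check their green signal.

- If the parent grows without histidine and the transformants don't, the marker has swapped. Use a marker without TEF sequences, such as K. lactis URA3 if the strain is ura3, or extend the arms to 300 to 500 bases by fusion PCR.
- If no swap is evident, amplify across the EDC3 stop codon with flanking primers, including the parent. A wild-type band in the transformants suggests integration elsewhere or template carryover, so recheck the arms and treat the cassette with DpnI. An oversized parental band could mean Edc3 already carries the GFP.
- If colonies fail to regrow on G418, they were background. Use fresh 200 µg/mL plates and restreak before screening.

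The dependable fallback is to tag Edc3 in a clean strain of the opposite mating type, cross it to the GFP strain and dissect tetrads. When screening by microscopy, remove glucose for 10 to 15 minutes, which makes P-bodies much easier to see.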